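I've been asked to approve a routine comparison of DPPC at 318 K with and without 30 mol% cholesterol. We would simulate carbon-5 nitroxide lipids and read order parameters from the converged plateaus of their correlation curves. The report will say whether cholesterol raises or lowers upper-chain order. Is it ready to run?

A label is speaking for its host, which misleads if the two respond differently in the property being reported. With timing, they can. Simulated cholesterol can slow this probe twofold while the host's effective time barely shifts, despite the speed-up that a cone with fixed diffusion predicts. That's unexplained and varies between labs, so a claim about time would need checking with separate fits of order and time.

Our report, however, asks only which way order moves. A converged plateau has the same height however slowly it is reached, and carbon-5 probe order tracks the host's well enough to show so large a change.

I'll approve it as written. We'll take each plateau's square root and compare the two compositions.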